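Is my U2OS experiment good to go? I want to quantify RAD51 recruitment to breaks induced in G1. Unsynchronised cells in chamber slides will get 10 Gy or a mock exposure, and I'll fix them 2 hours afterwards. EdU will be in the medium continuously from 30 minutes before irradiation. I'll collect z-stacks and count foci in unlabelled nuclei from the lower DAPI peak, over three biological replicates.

Best answer: Most people will warn you about early S cells posing as G1, but your continuous EdU takes care of those.

The subtler problem is that you select on what a cell is now, and interpret that as what it was two hours ago. Anything that crosses the boundary in that time is misfiled, together with whatever happened to it on the other side.

Picture a late G2 cell during your exposure. It incorporates no EdU, and if it completes mitosis, it puts two damaged nuclei into your lower peak, pushing the apparent G1 response upward. That is probably a source of G1 RAD51 foci in normal fibroblasts at your dose and timing. I can't tell you how much it contributes in U2OS.

To find out, run parallel chambers where nothing can finish mitosis. Try nocodazole at 50 ng/mL, and adjust to the lowest concentration that builds up mitotic cells in mocks with no anaphases or telophases. Apply drug or vehicle to both mock and irradiated cells from an hour before exposure until you fix. Count about 200 G1 nuclei per set per replicate, leaving out mitotic cells and the upper DNA peak, and subtract the corresponding mock. If S/G2 foci are intact but the G1 response vanishes, it was probably handed down through division. Whatever remains supports recruitment in G1.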